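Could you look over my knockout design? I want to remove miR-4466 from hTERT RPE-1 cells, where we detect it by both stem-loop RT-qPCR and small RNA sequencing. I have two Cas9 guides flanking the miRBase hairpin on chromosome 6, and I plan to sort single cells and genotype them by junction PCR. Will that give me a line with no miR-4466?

It might, but junction PCR cannot tell you. This sequence also occurs in the 5′ external transcribed spacer of ribosomal DNA (rDNA), most of which was absent from older assemblies. Your guides would leave hundreds of those repeats untouched. Whether they supply mature miR-4466 is unresolved, and findings on such RNAs differ among labs, so you will need to test your own line.

First, list the possible sources by searching a telomere-to-telomere assembly with the mature sequence alone. The full hairpin carries chromosome 6 flanks and may miss them.

Second, remap your raw reads, allowing multimappers and switching off rDNA filtering. Count against a small reference holding the annotated locus, housekeeping controls and one whole rDNA unit of about 45 kilobases, intergenic spacer included. Counts on that unit represent many repeats combined.

Third, compare the candidates in stranded nascent RNA data. PRO-cap gives starts and PRO-seq gives nascent 3′ ends. Look for ends that fit your RNA, and assign loci using reads that run beyond the common sequence.

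Fourth, expect ribosomal precursor transcription to overwhelm run-on signal at this spacer position. Turn to NET-seq prepared with α-amanitin and rRNA depletion, and seek a reproducible peak of roughly 50 nucleotides with a predicted hairpin. Verify its edges in another cell type.

Fifth, estimate what would survive as mature output from other sources over total mature output. Neither transcription nor repeat number provides that figure, since transcripts may never mature and many repeats are silent.

Finally, and most importantly, make the deletion, sequence it, and assay mature miR-4466 in each clone beside parental RPE-1. Your blank should be a synthetic RNA pool without miR-4466. Depleting Dicer or Microprocessor is no shortcut, as these RNAs often persist. If the signal falls to the blank, you have your line. If it remains, describe the clone as a locus deletion and pursue the other candidates.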